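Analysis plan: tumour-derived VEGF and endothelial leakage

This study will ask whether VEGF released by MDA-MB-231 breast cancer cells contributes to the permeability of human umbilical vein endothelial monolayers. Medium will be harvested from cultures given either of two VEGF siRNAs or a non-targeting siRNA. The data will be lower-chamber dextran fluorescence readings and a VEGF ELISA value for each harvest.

The stimulus is whole tumour medium, which may remain strong enough after a successful knockdown to conceal the loss of one factor. For IL-8 from U87 glioblastoma cells, knockdown reduces brain endothelial leakage when the medium is used at 1:20. A need for dilution has not been established for our cells, but it costs only a few inserts and will be included from the outset.

Each harvest, taken from matched cell numbers, will be assayed both undiluted and at 1:20. After subtracting the serum-free baseline, we will calculate control minus knockdown fluorescence within each harvest and strength. Both differences will be reported with confidence intervals, without pooling the strengths.

A clear reduction in undiluted medium with both siRNAs will count as a contribution from VEGF. If neither strength separates the groups, we will try a dilution that gives a partial control response, followed by a neutralising antibody if they still match. If only diluted media differ, we will replenish VEGF to the diluted control's concentration and attribute the difference to VEGF at that dose if control-level leakage returns.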